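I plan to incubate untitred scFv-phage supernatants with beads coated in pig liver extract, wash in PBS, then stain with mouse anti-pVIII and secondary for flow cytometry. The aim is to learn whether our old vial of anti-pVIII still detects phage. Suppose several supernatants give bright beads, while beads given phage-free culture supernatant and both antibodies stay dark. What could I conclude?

Best answer: You might fear that the antibodies bind liver proteins directly, but dark phage-free beads would exclude that.

Your design does combine unknown input with a stain that reports attached particles however they got there. Concentrated samples can then look bright through mere stickiness. In a clone screen, washing first can thus make high producers resemble binders. That is why screeners do well to add anti-pVIII with free phage still present, where they probably absorb the excess.

But the error requires a claim about why the phage are on the beads, and you are asking only whether the antibody sees them. A nonspecifically stuck phage carries pVIII just as a specifically bound one does, so either serves.

You could conclude that the vial still detects phage, though not that any scFv recognises liver. Go ahead as written: wash, stain, and compare with the phage-free beads.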